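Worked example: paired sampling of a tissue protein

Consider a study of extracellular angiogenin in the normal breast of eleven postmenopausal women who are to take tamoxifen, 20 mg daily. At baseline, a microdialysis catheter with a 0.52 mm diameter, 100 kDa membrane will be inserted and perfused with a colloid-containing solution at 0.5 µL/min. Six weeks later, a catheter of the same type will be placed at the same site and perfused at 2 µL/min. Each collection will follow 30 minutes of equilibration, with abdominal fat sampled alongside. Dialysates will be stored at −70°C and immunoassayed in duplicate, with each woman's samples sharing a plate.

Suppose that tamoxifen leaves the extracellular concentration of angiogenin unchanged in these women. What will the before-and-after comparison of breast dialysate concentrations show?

Dialysate contains only a fraction of the concentration outside the membrane. That fraction, the relative recovery, depends on how long the perfusate spends in the catheter. Angiogenin, at about 14 kDa, passes a 100 kDa membrane but diffuses slowly, so it will be far from equilibrium at either flow rate.

One might first wonder whether returning to the same site changes the reading. A track about half a millimetre wide should have largely healed in six weeks, and both sessions involve a fresh insertion followed by the same equilibration time. Any lingering effect should be small. The important difference between sessions is that the second perfusion runs four times as fast.

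Recovery is approximately 1 − exp(−K/Q), where Q is flow rate and K describes transport through tissue and membrane. As a rough illustration, a recovery of 10% at 0.5 µL/min becomes 2.6% at 2 µL/min, and a recovery of 40% becomes 12%. Faster perfusion can also push fluid outward through such a porous membrane, reducing recovery further.

Every woman has the faster flow at her second visit, so pairing cannot remove this bias, and neither can duplicate assays on a shared plate. The abdominal fat samples, if perfused the same way, will fall too, which could be mistaken for a systemic drug effect. The remedy is to use 0.5 µL/min at both visits, or to measure recovery at each rate and correct for it.

As designed, the comparison will show breast dialysate angiogenin falling to roughly a quarter to a third of baseline, probably in nearly every woman. It will look like strong suppression by tamoxifen, although the tissue concentration is unchanged and the fall comes from the pump setting.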